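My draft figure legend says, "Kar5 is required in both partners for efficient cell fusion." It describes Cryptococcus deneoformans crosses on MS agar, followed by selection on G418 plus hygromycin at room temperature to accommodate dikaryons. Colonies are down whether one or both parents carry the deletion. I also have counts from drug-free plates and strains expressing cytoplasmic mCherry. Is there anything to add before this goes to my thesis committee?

Use the mCherry strains before keeping that sentence. Your counts depend on outgrowth as well as fusion, and cool incubation cannot ensure that dikaryons grow. Because this species often fuses its nuclei early, expect three- to fourfold fewer colonies when even one parent lacks KAR5, with no real change in cell fusion.

Repeat the wild-type, single-mutant and double-mutant pairings together, each with one red parent. After 24 hours, score about 100 pairs with conjugation tubes for red signal in both partners. F is the mutant's positive fraction divided by wild type's.

Plate the same mixtures, including three- to fourfold heavier mutant platings. Take double-resistant over drug-free counts, correct for dilution, and normalize to wild type to obtain R.

Your legend stands only if F falls. If it stays near one, write, "Loss of KAR5 reduces recovery of fusion products." R/F then roughly describes outgrowth, assuming comparable pair formation. To explain the loss, check with two nuclear labels that nuclei stay separate, and follow individual products, since these ratios alone cannot show arrest or death.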